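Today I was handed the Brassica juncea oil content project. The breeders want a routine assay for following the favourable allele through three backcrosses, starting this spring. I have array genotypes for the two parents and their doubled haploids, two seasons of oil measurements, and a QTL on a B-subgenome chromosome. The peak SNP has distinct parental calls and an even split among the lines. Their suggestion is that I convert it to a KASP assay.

An allopolyploid SNP can segregate perfectly where one parent has lost the segment, apparently because the probe reads the homoeologue. A B-specific conversion might therefore target an allele that doesn't exist. I'll first recover the discarded neighbouring markers and look for a run of failures in one parent and the same half of the lines. Next I'll sequence both parents using primers common to A and B that span diagnostic bases. Double peaks would support ordinary conversion. A-only peaks would send me towards confirming the loss and building a junction assay, validated on known heterozygotes.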